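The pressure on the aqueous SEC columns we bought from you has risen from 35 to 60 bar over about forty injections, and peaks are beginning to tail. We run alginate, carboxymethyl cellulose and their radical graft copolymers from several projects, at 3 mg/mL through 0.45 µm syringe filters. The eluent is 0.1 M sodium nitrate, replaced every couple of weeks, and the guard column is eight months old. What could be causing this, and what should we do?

Most likely the guard is fouled by microgels from the graft copolymers, which can squeeze through 0.45 µm filters. Microbial growth in the eluent comes next, then adsorbed polymer.

Check the pressure without columns, then add the guard and each column in turn. If the guard accounts for the rise, replace it. Otherwise, clean the affected column according to its manual, with detectors disconnected, backflushing slowly only if permitted. Persistent tailing with ethylene glycol suggests a damaged bed that needs replacing.

Make eluent weekly in clean bottles, filtered at 0.2 µm, with 0.02% sodium azide (toxic, never acidify). Dissolve samples overnight at 1 mg/mL and centrifuge at 15,000 g for 20 minutes before filtering. Ask which projects use crosslinker, and keep those samples, and any that resist filtering, off the columns.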